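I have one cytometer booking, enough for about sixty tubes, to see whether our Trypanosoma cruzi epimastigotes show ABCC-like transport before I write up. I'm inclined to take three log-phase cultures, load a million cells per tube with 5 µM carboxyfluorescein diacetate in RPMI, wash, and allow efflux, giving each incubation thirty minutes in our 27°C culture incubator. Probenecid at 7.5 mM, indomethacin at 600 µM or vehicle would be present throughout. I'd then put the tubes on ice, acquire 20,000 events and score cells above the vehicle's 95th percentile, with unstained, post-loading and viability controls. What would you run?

Your readout depends on the parasites taking up and cleaving the diacetate, exporting the product within thirty minutes, and being stopped from doing so by your drugs. The unstained and post-loading tubes check loading and dye loss, and the viability control covers leakage from damaged cells. Three cultures and 20,000 events are ample for a clear shift.

Nothing, however, establishes that probenecid or indomethacin blocks this parasite's transporter. Both are fairly weak, unselective inhibitors of the mammalian proteins, and a divergent pump could keep working through them. Treated and vehicle cells would then be equally dim, and active transport would look like none. Since export also runs during loading, even the post-loading tubes could be faint, which you might mistake for poor uptake. I think this is the main risk, though I can't say that both drugs will fail.

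Temperature could compound it. Although 27°C suits growth and should support pumping, it may yield too little cleaved dye in half an hour for inhibited cells to clear your threshold. An hour at 37°C should be tolerable and would probably widen the separation.

I would add MK-571, a chemically different and generally more potent ABCC inhibitor, at about 200 µM, and run everything at both 27°C and 37°C. That dose is deliberately high, so read viability with propidium iodide in the same tubes. Three cultures, four treatments and two temperatures, sampled after loading and after efflux, make 48 tubes, leaving twelve for unstained, killed-cell and compensation controls. Greater retention in live, inhibited cells would support ABCC-like transport, whereas dye loss that no drug slows should be written up as efflux of unidentified mechanism.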